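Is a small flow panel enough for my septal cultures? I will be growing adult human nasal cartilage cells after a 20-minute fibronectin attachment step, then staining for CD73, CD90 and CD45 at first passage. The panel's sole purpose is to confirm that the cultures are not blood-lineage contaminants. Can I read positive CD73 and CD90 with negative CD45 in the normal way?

Yes, you can. Trouble comes when people use such staining to claim that fibronectin has enriched septal progenitors. About half the fresh digest attaches, and standard stem cell markers rise in culture whether or not cells were selected. The benefit of selection also differs from lab to lab, so that claim would need checking against the same donor's unsorted cells.

You are asking only whether these are blood-lineage cells. Leukocytes carry CD45 and cartilage cells do not, and a chondrocyte that gains CD90 in the flask still gives the right answer to your question.

Harvest a single-cell suspension and stain it with your three antibodies and a viability dye. Include compensation and fluorescence-minus-one controls, plus some blood leukocytes to show that the CD45 antibody works. Gate on live single cells, keeping the scatter gate wide enough to include small leukocytes, and record the percentage positive for each marker.

If the cells express CD73 and CD90, and CD45 falls below your preset limit, pass the culture and carry on.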